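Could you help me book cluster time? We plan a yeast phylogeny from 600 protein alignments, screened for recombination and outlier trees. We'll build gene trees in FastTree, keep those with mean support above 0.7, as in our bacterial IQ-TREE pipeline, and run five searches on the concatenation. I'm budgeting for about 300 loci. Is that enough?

That estimate assumes that a threshold chosen for one scoring method will be equally selective with another. Two methods can share a scale yet put the same data at different places on it, which changes how much passes.

Your threshold comes from IQ-TREE's SH-aLRT, while your scores will be FastTree's SH-like supports. On DNA from closely related bacteria, FastTree's run much higher, probably because its fixed model fits less well. There, 0.7 passes over nine loci in ten instead of about half. The gap may differ for yeast proteins, but I'd suspect that you could end up with well over 500 barely filtered loci and overrun your booking.

So don't carry 0.7 over unchecked. Score about 50 representative alignments with both programs and compare the fractions passing, which will also give you a basis for the budget. Preferably, keep IQ-TREE for the whole filter, using `-m MFP -fast -alrt 1000 -T 1`, one locus per core, and dividing mean supports by 100. Provisionally allow five times FastTree's runtime, and size the concatenated searches from the fraction that IQ-TREE retains in your pilot.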